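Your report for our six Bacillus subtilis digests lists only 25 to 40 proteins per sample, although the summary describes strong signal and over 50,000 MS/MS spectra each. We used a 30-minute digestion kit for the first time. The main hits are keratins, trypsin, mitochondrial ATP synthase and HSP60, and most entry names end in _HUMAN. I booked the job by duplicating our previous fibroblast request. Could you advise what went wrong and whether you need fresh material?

It looks very likely that your data were searched against a human database, carried over from the duplicated fibroblast request. We shouldn't need fresh material, as the existing raw files can be searched again.

The _HUMAN entry names are the main clue. Keratins and trypsin are routine contaminants, while mitochondrial ATP synthase and HSP60 resemble bacterial ATP synthase and GroEL closely enough to explain a few matches. Most Bacillus spectra would have had nothing to match. I'm sorry we didn't catch this before sending the report.

We'll proceed as follows:

1. We'll check the search log and reprocess all six files against the UniProt B. subtilis reference proteome plus common contaminants, at a 1% false discovery rate. For whole-cell digests, a jump to roughly a thousand proteins or more would confirm the explanation.
2. We'll review the other inherited settings, particularly the enzyme, labelling and cysteine modification. Some rapid kits use a different alkylating reagent, and the wrong setting would lose cysteine-containing peptides.
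3. We'll assess digestion from the corrected results. Thirty minutes can be enough with a purpose-made kit, and nothing so far suggests yours failed. A search can't show peptides beyond its missed-cleavage limit, so if many unidentified precursors exceed 3,000 Da, we'll test allowing up to five. If well over 30% of peptides contain missed cleavages, try one to two hours next time, within the manufacturer's guidance.
4. If identifications remain low, we'll inspect the spectra for detergent or polymer contamination and run a broader search to check sample identity. Only then would we consider cleaning up the remaining digests or asking for more material.

Could you send us the strain, the kit name and the sequences of any recombinant proteins? We'll use strain 168 unless yours differs, in which case its own proteome may give better coverage.

In the meantime, please disregard the current protein lists and keep any remaining digests or pellets at −80 °C. We'll issue a replacement report and correct the booking so that it is safe to duplicate for future Bacillus work.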